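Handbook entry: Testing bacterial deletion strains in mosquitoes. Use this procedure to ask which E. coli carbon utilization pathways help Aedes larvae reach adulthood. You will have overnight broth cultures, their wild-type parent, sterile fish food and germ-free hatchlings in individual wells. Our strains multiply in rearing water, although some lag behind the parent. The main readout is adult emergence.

1. Plan to start every strain near 10³ CFU/mL. This matters most, because 10⁸ can conceal defects entirely, probably by feeding larvae nutrients made in broth.
2. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ with axenic controls, and adopt the lowest reliable dose. The evidence is narrow, and no optimum is established.
3. Wash cells and dilute serially in sterile water. Added volume equals target density × final volume ÷ stock density, so 50 mL needs 500 µL of a 10⁵ CFU/mL suspension. Plate to verify delivery.
4. Give identical rations and include a 10⁸ rescue comparison. Never use that comparison to shortlist strains, since masked mutants would be discarded.
5. Count CFU over time in water and washed larvae, including fourth instars. This reveals poor growth or colonization without heavy dosing.
6. Record adults, stalled larvae, pupal deaths and timing. Fit adulthood with a binomial mixed model to allow for variation among experiments.
7. Complement mutants that impair development at normal counts, to confirm the gene's role. Retest those with low counts at intermediate doses, because scarcity could explain their effect.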